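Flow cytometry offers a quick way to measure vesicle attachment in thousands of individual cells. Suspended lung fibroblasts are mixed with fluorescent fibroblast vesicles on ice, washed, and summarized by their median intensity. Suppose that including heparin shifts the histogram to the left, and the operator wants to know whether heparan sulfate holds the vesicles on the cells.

Compare heparinase-treated cells with mock-treated cells, and leave room for the histogram to move right. Heparin inhibition cannot reveal what native heparan sulfate does, and clearing it from fibroblasts or their vesicles can boost attachment twofold or a little more. Choose voltages with a digested tube, ensuring that five times the control signal stays on scale. Verify digestion with an antibody, subtract autofluorescence, and divide treated by mock medians. Ratios consistently above one indicate a barrier. Because published findings conflict, confirm the direction with independent preparations of your own.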